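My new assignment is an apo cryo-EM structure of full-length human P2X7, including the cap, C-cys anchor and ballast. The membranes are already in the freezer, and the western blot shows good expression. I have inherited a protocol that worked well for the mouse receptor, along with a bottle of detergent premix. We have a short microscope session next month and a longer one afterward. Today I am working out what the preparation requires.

The line I must change is the extraction. Mouse P2X7 manages with 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), but the human protein needs about twice the sterol. With too little, its extracellular and membrane portions still reconstruct while the cytoplasmic parts I want become faint or disappear. I might notice nothing until I had a map.

I will use 17 mM CHS, making the DDM to CHS ratio about 2:1 by weight. A standard 5:1 or 10:1 premix falls well short, so I need my own stock.

1. For a 50 mL extraction, I will sonicate 1.02 g DDM and 517 mg CHS Tris salt in part of the buffer until dissolved.
2. I will homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, then add the stock to reach 40 mM DDM and 17 mM CHS.
3. I will keep the conventional 90 minutes of mixing and one-hour spin at 186,000 × g, both at 4 °C.
4. My affinity buffer will be Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS.
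5. My sizing column will run in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, just as for mouse.

The short session will be my check, because 17 mM is a working value with no established minimum or optimum. In 3D classification, I will look for classes that match everywhere except the cytoplasmic region and record the fraction of particles that are complete. If that fraction is low and the gel shows intact protein, I will return to the CHS concentration before calling the domains flexible.

I may also see two CHS molecules per subunit in the outer leaflet, but their absence alone would not condemn the preparation.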